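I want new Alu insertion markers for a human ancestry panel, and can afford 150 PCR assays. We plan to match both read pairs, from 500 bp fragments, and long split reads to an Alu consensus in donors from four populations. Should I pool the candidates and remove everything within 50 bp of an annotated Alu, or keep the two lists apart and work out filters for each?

Your two kinds of evidence locate an event in different ways. One pins down a junction, while the other infers it from a distance. A shared margin will be either too tight for the indirect method or wasteful for the direct one. And any list of exclusions fails if it omits things that the detector mistakes for its target.

Here, ordinary pairs from the tails of the length distribution can imply insertions hundreds of bases from a reference Alu. Reads from Alu's ancestor, 7SL RNA, also match the consensus, yet its copies are classed separately as srpRNA. Pooling as proposed would spend assays on markers that don't exist.

So keep the lists apart. For pair-only calls, pad reference Alus by one measured fragment length on each side, cautiously an upper percentile, and require two supporting fragments on each side of the insertion. Exempt long, uniquely anchored split reads, since that wide mask hides real markers. Then remove candidates within 200 bp of any 7SLRNA annotation from both lists.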